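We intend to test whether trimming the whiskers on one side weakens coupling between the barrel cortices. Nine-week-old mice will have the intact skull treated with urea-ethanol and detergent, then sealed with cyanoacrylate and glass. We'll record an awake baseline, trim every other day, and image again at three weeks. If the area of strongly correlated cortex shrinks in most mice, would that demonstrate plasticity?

Your comparison relies on a sealed optical layer that you can neither repair nor assume to be stable. Anything that sets of its own accord may capture defects, including some that show up too late to fix. Signal lost in that layer is easily blamed on the tissue below.

Cyanoacrylate can leave blind patches, and one over either barrel field spoils the correlation for both. Your pretreatment adds a separate problem, known from experience: skulls cleared with urea and detergent start out beautifully transparent but often deteriorate within weeks. Noisier signals correlate less well, so you could get exactly this shrinkage with no plasticity at all.

The evidence is limited and labs' results conflict, so check for it. Include untrimmed mice, track obscured area and vessel visibility at 530 nm weekly, and compare only mirror pairs that remain clear throughout.

I would also drop the clearing, and wouldn't substitute EDTA, which brings no measurable gain in visible vessels. Use NOA61 alone, since it stays fluid until you illuminate it. Start with a central drop, lower the coverslip, and top up from the edges. Take out every bubble under magnification, then protect the eyes and UV-cure only until solid.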